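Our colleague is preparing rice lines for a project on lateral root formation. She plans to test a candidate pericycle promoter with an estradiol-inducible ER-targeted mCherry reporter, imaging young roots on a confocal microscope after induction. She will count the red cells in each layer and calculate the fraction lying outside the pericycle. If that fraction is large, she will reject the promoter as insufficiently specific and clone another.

A quick count could condemn a perfectly specific promoter. In Arabidopsis roots, one estradiol-inducible ER-mCherry cassette produces a weak nuclear and cytoplasmic halo in cells around the source. If rice behaves similarly, those neighbors would inflate her fraction. The effect is not established in rice or with other constructs, so she should check for it. The favored explanation, movement of free mCherry, is itself untested.

She can examine her planned lines in four steps.

1. She should take thin confocal sections through the nuclei of dim cells, starting beside the bright ones and working outward. The exposure should suit the dim cells, even if the source saturates.

2. She should image wild-type rice roots at the same settings and exclude cells whose signal matches them.

3. She should count a clear ER network or ring around the nucleus as expression, even with some nuclear signal, while allowing for protein inherited through division. Such a cell counts even if it lies outside the pericycle.

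4. She should leave cells with only diffuse nuclear and cytoplasmic signal unassigned and report them separately. Diffuse signal that fades with distance indicates a halo, although this cannot reveal its cause or exclude very weak expression.

Since her decision rests on a boundary, I would also build an ER-targeted CFP reporter with the same promoter. In Arabidopsis, after 24 hours with 10 μM β-estradiol, CFP is detected only in source cells, though a difference in sensitivity could contribute. She will need to confirm suitable induction conditions in rice and pick a line with clear CFP, since mCherry induction does not guarantee it. This channel needs its own wild-type comparison, as autofluorescence could hide faint signal, particularly in the meristem.

She should calculate the fraction from cells with clear ER signal in that CFP line, and keep or reject the promoter on that basis.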